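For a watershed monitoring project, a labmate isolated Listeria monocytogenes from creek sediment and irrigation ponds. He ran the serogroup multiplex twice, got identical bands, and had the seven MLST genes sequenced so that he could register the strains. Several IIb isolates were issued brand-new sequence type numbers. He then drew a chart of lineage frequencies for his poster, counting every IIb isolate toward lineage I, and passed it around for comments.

The lineage I bar may be too tall. His duplicate runs show that ORF2819, the gene that signals IIb, is present, but certain lineage III strains have it too. The multiplex cannot rule out lineages III and IV, however reproducible it is. Any lineage III isolate with this pattern has been taken from its proper bar and added to another.

He also cannot count on lineage III being scarce. It can be common in fruit packinghouses, for instance, and he does not yet know its share in these waters. The newly numbered types are the ones to examine, and I would ask for the following before he prints.

1. He should sort the profiles by their closest relatives. Long-established types keep their known lineage. A new type with six alleles in common with a member of an established clonal complex belongs to that complex and ordinarily to its lineage. Those separated from all known types by at least two loci go forward.
2. He should place these remaining types by neighbor joining, with reference strains from each of the four lineages. This is the essential addition. Distances from core-genome MLST would be best, but an alignment of his seven concatenated genes is an accepted substitute.
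3. He should read the lineage from clear clustering with the references. A poorly supported branch, or disagreement among loci, calls for whole-genome sequencing.
4. He should check the placements against the bands and redraw the chart from the phylogeny wherever they conflict. The PCR pattern stays in a separate record and should not be turned into a serotype.
5. He should show unresolved isolates as their own category, captioned "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."

The chart might survive unchanged. Most IIb isolates are lineage I, new types arise in every lineage, and no dependable rate exists for this mismatch. Placing his own isolates is how he finds out.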